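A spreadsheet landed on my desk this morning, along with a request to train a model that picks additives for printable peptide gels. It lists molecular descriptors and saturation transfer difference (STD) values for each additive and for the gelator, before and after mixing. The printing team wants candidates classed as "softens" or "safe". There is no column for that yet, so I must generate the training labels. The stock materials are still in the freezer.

The customary shortcut is to score it like a protein competition assay, with additive STD plus reduced gelator STD meaning "softens". But self-assembled fibres offer no fixed number of sites. Bulky, exchanging additives can become part of them, and gelator STD can decline at higher, equal or lower stiffness. My model could learn to reject the best reinforcers.

I therefore need new columns before any labels. I will have the gels remade at one gelator concentration, including an additive-free control. Fully relaxed proton spectra of settled samples, calibrated with a coaxial standard, will give solid fraction = 1 − visible/total. Carbon-13 cross-polarisation magic angle spinning on wet gels will show which additives are rigid.

I will provisionally label additive STD, broad rigid peaks and increased solid gelator as "may stiffen". Weak STD without rigid peaks becomes "surface contact", and increased dissolved gelator becomes "likely softens".

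These rules have support from only one gelator, so I will confirm the labels by rheology, allowing about 10% for noise. Rows with STD alone stay unlabelled.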